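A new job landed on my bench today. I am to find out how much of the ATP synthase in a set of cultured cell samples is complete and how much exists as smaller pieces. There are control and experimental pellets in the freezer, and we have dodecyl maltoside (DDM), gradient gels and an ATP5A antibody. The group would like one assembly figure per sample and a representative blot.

My first instinct is blue-native PAGE, but its Coomassie G-250 can knock F1 off Fo. I would then count fragments I had made as intermediates and underestimate assembly. Could I just mention that caveat and compare a few detergents? No, because every lane would still meet the dye. Nor can I correct afterwards: the independent reports are qualitative, and the splitting is partial and varies among samples. High-resolution clear-native PAGE has to be my main assay from the outset.

First I'll titrate DDM, starting at 1–2.5 g per gram of protein, and fix one ratio for everything. Pellets get 15 minutes on ice in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris at pH 7.0, followed by 20 minutes at 16,000 × g. Each supernatant gets a tenth of a volume of 50% glycerol and the same of 0.1% Ponceau S. I must check that no shared buffer contains Coomassie.

I'll put 5–10 µg per well on a 3–12% gel topped with a 3% stack. Mixed micelles take over the dye's job of supplying charge, so the cathode needs 0.05% sodium deoxycholate and 0.02% DDM in 50 mM Tricine and 15 mM bis-tris. The anode takes 50 mM bis-tris-HCl, and both should sit near pH 7.0. At 4°C, I'll use 100 V through the stack and 200 V afterwards, capped at 15 mA, stopping while the front still holds the free subunits on the gel.

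On the ATP5A blot, I expect intact enzyme near 610 kDa and F1 near 390 kDa. A band near 550 kDa may lack the mitochondrially encoded subunits, so I won't count it as complete. My figure is intact signal divided by whole-lane signal, labelled semi-quantitative.

Before trusting it, I want almost no F1 in healthy controls, ATP8 in the holoenzyme band, and cells lacking mitochondrial DNA as a reference for real subassemblies. I'll also split one extract between clear and blue gels. F1 found only on the blue one would point to the dye.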